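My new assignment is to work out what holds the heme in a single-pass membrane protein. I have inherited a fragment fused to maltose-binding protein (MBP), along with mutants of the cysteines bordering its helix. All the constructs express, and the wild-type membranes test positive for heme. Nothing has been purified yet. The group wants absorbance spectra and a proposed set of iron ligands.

Most people would reach for one gentle, UV-transparent detergent and believe whatever spectrum came out. But detergent can strip away a ligand without stripping away the heme. I could count one cysteine where there were two, then dismiss the mutants for looking unchanged. I will therefore lead with Triton X-100 and assign nothing until I have also seen dodecyl maltoside (DDM).

I need freshly prepared Triton, stored cold and away from light, or peroxides could confuse things. One membrane suspension in 50 mM Tris, pH 7.4, and 150 mM NaCl will feed both extractions, at 1% Triton and 2% DDM. After an hour at 4°C, I will clear them at 40,000 × g for 30 minutes. Amylose equilibration and washes get 0.1% Triton or 0.2% DDM, with 10 mM maltose added for elution. For DDM, I should check that our MBP is the tighter-binding variant.

Each elution buffer serves as its sample's blank. Triton's absorbance at 280 nm just means measuring protein another way.

I will read a 370/450 nm pair as probably two thiolates, a lone 370–385 nm band as probably one, and a 360/421 nm pair as thiolate plus nitrogen. A shoulder around 450 nm could mean a two-thiolate site coming apart. If only one detergent keeps the six-coordinate pattern, I will use it for parallel wild-type and mutant preparations. I will compare shapes, since mutants can hold on to heme, and write up both detergents.

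Free hemin could fool me, so I need coelution on gel filtration. Imidazole in a spare sample should give the 360/421 nm pair if a cysteine remains, and electron paramagnetic resonance will test thiolate ligation.

The detergent effect is sparsely documented, and my two preparations may agree. Either way, I cannot claim native coordination or say from mutants which subunit each ligand comes from.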